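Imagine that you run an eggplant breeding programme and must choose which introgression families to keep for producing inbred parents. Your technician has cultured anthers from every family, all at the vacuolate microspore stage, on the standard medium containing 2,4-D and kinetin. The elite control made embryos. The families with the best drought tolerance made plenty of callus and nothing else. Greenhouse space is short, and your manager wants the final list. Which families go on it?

Keep the drought-tolerant families for now. You have only tested them on one medium, and the medium can decide between callus and embryos. Before discarding them or plating more, try half-strength MS with 1.5% sucrose, 2 mg/L zeatin riboside and no auxin. Run it beside the standard medium, with three replicates of 15 anthers per genotype, and count embryos separately from callus. Direct embryos can appear within a month. The evidence covers only one family, so let those dishes settle your list, and leave the elite control on its present medium.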